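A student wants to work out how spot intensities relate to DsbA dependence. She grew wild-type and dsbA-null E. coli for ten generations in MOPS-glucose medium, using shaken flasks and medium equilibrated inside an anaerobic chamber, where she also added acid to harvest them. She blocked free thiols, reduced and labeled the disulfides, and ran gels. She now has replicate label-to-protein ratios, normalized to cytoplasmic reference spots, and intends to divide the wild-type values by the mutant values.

A stable protein starts reduced, oxidizes at rate k and is diluted by growth at rate μ. Its reduced fraction R therefore obeys dR/dt = μ(1 − R) − kR, settling at R = μ/(μ + k).

In aerated cultures, background oxidation can keep k well above μ without DsbA, hiding substrates and calling for growth in filled, sealed tubes. These flasks, however, were shaken and harvested inside an anaerobic chamber, so that oxygen-driven contribution is absent.

Label per protein tracks 1 − R. She should divide wild type by mutant as planned, taking reproducible values of at least 1.5 as candidates.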